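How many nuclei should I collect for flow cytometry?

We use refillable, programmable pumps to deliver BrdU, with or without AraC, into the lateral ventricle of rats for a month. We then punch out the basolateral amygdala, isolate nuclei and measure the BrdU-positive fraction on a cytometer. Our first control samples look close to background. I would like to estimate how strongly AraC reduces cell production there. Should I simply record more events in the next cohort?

Best answer: More events cannot recover cells that were never labeled. Whatever the pump or detector, ventricular BrdU and AraC act mainly near the ventricles, probably because they are cleared before traveling far. Even a month of infusion may miss your tissue. The evidence is qualitative and gives no distance cutoff, so test your region directly.

Remove BrdU from the reservoir and inject both groups intraperitoneally every day of treatment. The customary range is 50–200 mg/kg; use the lowest dose that gives a reliable signal without impairing growth. Pump either AraC or vehicle, and collect a separate periventricular punch as a positive control.

For each punch site, calculate 1 − (mean labeled fraction with AraC ÷ mean labeled fraction with vehicle). Treat the fractions as relative, since injections catch only some divisions.

Proceed if both sites show a reduction. If neither does, check delivery and dose. If only the periventricular punch responds, AraC probably misses your progenitors, and you need a separately validated local infusion or another target.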